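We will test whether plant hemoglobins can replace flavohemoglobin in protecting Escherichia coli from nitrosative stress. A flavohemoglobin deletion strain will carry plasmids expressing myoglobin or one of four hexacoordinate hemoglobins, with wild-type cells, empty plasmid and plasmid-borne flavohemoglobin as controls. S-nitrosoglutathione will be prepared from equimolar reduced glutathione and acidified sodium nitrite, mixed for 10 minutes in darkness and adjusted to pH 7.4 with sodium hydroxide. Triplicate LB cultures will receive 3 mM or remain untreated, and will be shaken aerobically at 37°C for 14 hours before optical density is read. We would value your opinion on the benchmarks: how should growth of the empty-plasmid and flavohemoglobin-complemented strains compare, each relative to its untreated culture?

The empty-plasmid strain should reach a markedly lower fraction of its untreated density, while the complemented strain should grow close to its untreated level, much like wild type. With oxygen available, flavohemoglobin converts NO to nitrate, protecting respiration and iron-sulfur enzymes.

The unpurified GSNO will contain some nitrite, oxidised glutathione and salt, but these are unlikely to explain that difference. Equimolar nitrosation goes largely to completion, the acid is neutralised, and even a full 3 mM of nitrite is only weakly inhibitory near neutral pH. Both strains also receive the same solution, so rescue by flavohemoglobin points to nitrosative stress. These are suitable lower and upper benchmarks for the plant hemoglobins.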